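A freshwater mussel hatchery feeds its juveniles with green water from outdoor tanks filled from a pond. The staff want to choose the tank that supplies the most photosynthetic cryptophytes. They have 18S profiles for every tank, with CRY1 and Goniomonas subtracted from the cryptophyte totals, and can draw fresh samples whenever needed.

Reads scale roughly with cells times gene copies. The retained share is therefore (aP + bH)/T, where P counts plastidic cryptophytes, H counts aplastidic ones assigned to photosynthetic genera, a and b are copies per cell, and T is all 18S copies. Subtracting named heterotrophs leaves H untouched, and limited evidence suggests it can dominate.

One measurement cannot separate P from H, so measure P directly. Label fixed cells with a fluorescent cryptophyte probe, verify that chloroplast autofluorescence survives, and count positives with and without it. Rank tanks by chloroplast-bearing positives per milliliter examined.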